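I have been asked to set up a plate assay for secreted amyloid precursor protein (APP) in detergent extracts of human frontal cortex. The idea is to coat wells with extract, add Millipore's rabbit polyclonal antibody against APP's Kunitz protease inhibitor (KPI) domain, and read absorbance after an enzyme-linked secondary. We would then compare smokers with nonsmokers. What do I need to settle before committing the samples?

A well gives me one number for everything the antibody binds. On westerns of these extracts, this antibody detects an unidentified band near 100 kDa as well as the 120 kDa band that aligns with cleaved APP. Whether that protein also binds on a plate is unsettled, but if it does, my absorbance will include it invisibly.

So I will blot two extracts first, at 30 μg per lane on a 7.5% SDS gel. Anti-KPI (1:500) and IBL mouse anti-sAPPα (1:100) go in separate fluorescence channels, with IBL rabbit anti-sAPPβ (1:100) on separately probed adjacent lanes. Those two antibodies recognize the cleaved forms, and their upper bands show where KPI-containing APP runs.

If a KPI band matches neither, I will move the comparison to gels and measure it apart from the aligned band. Should including it change the smoking result, I will give both results.

Full-length APP can carry KPI too, so neither format shows secretion with this antibody. I will report the aligned band as pooled KPI-containing APP.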